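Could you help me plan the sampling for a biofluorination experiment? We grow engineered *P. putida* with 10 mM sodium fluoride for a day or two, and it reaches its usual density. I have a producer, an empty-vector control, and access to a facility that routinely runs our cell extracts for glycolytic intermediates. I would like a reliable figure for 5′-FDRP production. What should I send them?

Above all, send spent medium, because that is where most of the 5′-FDRP is likely to be. Reaching the usual density does not show that the cells are sealed. Fluoride can compromise their membranes, and then a phosphate group is no guarantee of retention.

Ask the facility for a submicromolar calibration in your control's medium. Give them medium, cell wash, and cell extract from just before dosing and roughly 2, 24, and 48 hours afterward. Include samples spiked before processing so they can determine recovery.

Convert every reading to an amount by multiplying by the fraction's volume and dividing by its recovery. Put these on the same culture volume, add them, and divide by dry biomass. That is your production figure.

After a day, also stain both strains with propidium iodide, comparing NaF with matched NaCl and no addition. Higher fluorescence per cell with NaF only indicates fluoride damage, but does not exclude an exporter. This pattern has been little studied, so report the proportion you actually find outside.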